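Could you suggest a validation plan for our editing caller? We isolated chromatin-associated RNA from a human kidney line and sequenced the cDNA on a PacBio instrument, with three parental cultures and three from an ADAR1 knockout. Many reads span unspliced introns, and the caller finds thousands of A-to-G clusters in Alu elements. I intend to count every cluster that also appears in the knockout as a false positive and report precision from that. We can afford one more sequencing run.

Spend that run on an ADAR1/ADAR2 double knockout, prepared the same way. Your present knockout retains ADAR2, a nuclear enzyme that also edits Alu clusters, especially in introns. It can sustain nearly half of a typical cluster's editing, spread across most edited transcripts. Long reads record those edits just as short reads do, so your plan could count much real editing as error.

1. Discover clusters in the pooled parental reads. Merge regions of the same mismatch type within 100 nucleotides, and initially require five sites. If you ignore strand, count both A-to-G and T-to-C. Evaluate isolated sites separately.
2. Process C-to-T and G-to-A identically as noise controls.
3. Recount the same regions in all three genotypes as E = G/(A+G) over reference adenosines. Mark poorly covered regions as unevaluable.
4. Accept a cluster when 1 − E(double)/E(parental) is at least 0.85, however much survives in the single knockout. Label it false if it is essentially unchanged in the double, and ambiguous otherwise. Base precision on these labels, and report the ambiguous count.
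5. Tune the thresholds until control transitions make up only a few percent of retained clusters.
6. Estimate ADAR1 dependence as [E(parental) − E(single)]/[E(parental) − E(double)], separately for introns and untranslated regions. The remainder is what ADAR2 sustains alone.
7. Call clusters afresh in each knockout, because accepted clusters lack double knockout signal by construction. The excess of editing-type transitions over controls should vanish in the double.

Results differ between laboratories, so use the excess in your single knockout to check how much editing survives in this line.

If you cannot make the double, label reproducibly reduced calls ADAR1-dependent. Leave persistent calls unresolved unless variants or misalignment explain them. Then bound precision by counting unresolved calls first as false and then as true.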